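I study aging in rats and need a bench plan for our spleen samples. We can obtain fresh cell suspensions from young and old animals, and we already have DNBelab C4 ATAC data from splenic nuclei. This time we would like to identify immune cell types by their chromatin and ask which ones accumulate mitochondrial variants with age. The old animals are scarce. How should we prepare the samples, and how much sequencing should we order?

These data arise when a transposase tags accessible DNA within permeabilized cells, after which the fragments are barcoded and amplified in droplets. Mitochondrial DNA appears only if it stays in the cell and can be copied. Your nuclei preparation throws most of it away. Formaldehyde fixation, borrowed from 10x, also yields little on C4, possibly because crosslinked templates copy badly.

Your most important decision is therefore to fix with cold methanol. Roughly half your fragments may then be mitochondrial, and transcription start site enrichment should be better than with formaldehyde. The evidence is sparse and may not carry over to rats, so compare the fixatives on a young spleen first.

Set the centrifuge to 4°C and 5 minutes throughout. Hold washed splenocytes in 1 mL of precooled absolute methanol on ice for 10 minutes. Collect them at 300 × g, rinse gently with 1 mL of cold PBS, and collect again.

Next, give them 10 minutes on ice in 100 µL of 10 mM Tris-HCl pH 7.5, 10 mM NaCl, 3 mM MgCl₂, 1% BSA and 0.1% NP-40, with no digitonin or Tween-20. Add 1 mL of the detergent-free buffer at pH 7.4, spin at 400 × g, and repeat that wash twice. Resuspend in PBS containing 1% BSA for DAPI counting and tagmentation.

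Check leakage with mixed human and mouse cells, aiming below roughly 1% foreign mtDNA, and compare your rat peaks with your existing data at matched depth. Mask nuclear copies of mtDNA before alignment.

To obtain mapped pairs per cell, multiply your desired depth by about 16,300 bases, then divide by the product of mitochondrial fraction, usable bases per pair and nonduplicate fraction. Make sure several thousand unique nuclear fragments remain per cell for typing. Validate very rare variants with something like digital PCR, since depth alone cannot establish them.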